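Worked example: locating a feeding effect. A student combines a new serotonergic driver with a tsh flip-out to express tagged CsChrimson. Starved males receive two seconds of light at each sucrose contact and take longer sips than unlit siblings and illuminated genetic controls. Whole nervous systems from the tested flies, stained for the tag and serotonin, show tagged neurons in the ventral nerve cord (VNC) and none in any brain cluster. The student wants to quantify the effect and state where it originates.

An effect can be assigned only as narrowly as the effector is expressed. Difficulty arises when an intersection retains brain neurons, as the Trh-Gal4/tsh flip-out can in the lateral subesophageal and posterior lateral protocerebral clusters. The former cells appear by position to be sugar-responsive, so they offer a competing explanation for altered feeding.

Here the effector itself was imaged in the tested animals, serotonin staining identified the clusters, and no brain cells carried the tag. The ordinary interpretation therefore holds.

Calculate one mean sip duration per fly and compare the test group with each control. For roughly normal data, use Cohen's d, the difference in means divided by the pooled standard deviation. Otherwise use Cliff's delta, P(test > control) − P(test < control). Give confidence intervals, and treat inter-sip intervals as a separate outcome.

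The student can conclude that activating the labeled VNC neurons lengthens sips in starved males. The images should accompany the behavioral figure, and no further genetic restriction is needed.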